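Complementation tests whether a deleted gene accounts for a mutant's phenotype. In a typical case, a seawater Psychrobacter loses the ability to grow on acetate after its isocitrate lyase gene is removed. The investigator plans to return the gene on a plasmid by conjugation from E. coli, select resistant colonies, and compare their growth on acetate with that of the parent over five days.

Resistant colonies arise when recipients both acquire a plasmid and replicate it. The customary broad-host-range vector pBBR1MCS-2 can fail the second requirement in Psychrobacter, which improved mating cannot remedy. Adding a native Psychrobacter replication module can make it usable. Unless a vector is already proven in the strain, begin with a native-replicon shuttle. Before cloning, transfer it empty into the mutant, recover intact plasmid, and measure the fraction remaining resistant after five unselected days. Test plain pBBR1MCS-2 alongside it, since outcomes differ among laboratories and at least one strain accepts it.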